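This guidance is for predicting and interpreting dopamine D2 receptor agonist curves in GαoA BRET assays of Gβγ release. In HEK293 cells overexpressing the long D2 isoform (D2L) and pertussis-toxin-resistant GαoA, read at 10 minutes, even very weak agonists reach essentially dopamine's maximum, although potencies still differ widely. Predicting an intermediate plateau underestimates the response: an agonist giving a fifth of dopamine's arrestin recruitment can look full at GαoA, as can one reported inactive in cAMP assays.

The probable cause is receptor reserve, in which efficient coupling lets weak activation saturate the readout.

Results differ between labs, so check your own system. Run dopamine and the weak partial agonist aripiprazole up to about 10 µM in both GαoA and arrestin assays, read at the same time point. Wherever aripiprazole matches dopamine's maximum, plateaus cannot rank efficacy.

In cells like these, rank efficacy by arrestin recruitment, where maxima spread from about a tenth of dopamine's to full. Gαi1 activation separates only a few partial agonists. One way to set up the arrestin assay is to transfect each 10 cm dish with 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2. Omitting the added GRK2 can cost about two thirds of the signal.

Full GαoA activation with weak arrestin recruitment does not establish bias. One way to assess bias is to fit each pathway to the operational model:

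Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

Here A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists. Subtract dopamine's log(τ/KA) from each ligand's, then subtract these differences between pathways and test the result against zero. Its antilog is the fold bias. Bias can survive this normalisation against GαoA yet be undetectable against Gαi1, so report it for each G protein without dismissing it as amplification.

The full-height pattern does not extend to Gαi1 activation or GRK2 recruitment. High dopamine potency does not guarantee it either: dopamine is equally potent in GIRK channel assays, where a weak agonist can plateau at half height. With lower expression, other sensors or read times, the short isoform or native tissue, include the aripiprazole control anyway.

Where aripiprazole is clearly partial at GαoA, use submaximal plateaus as usual, though stronger partial agonists can still match dopamine. Otherwise, default to expecting near-full GαoA curves in overexpressing cells, and rank efficacy by arrestin recruitment.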